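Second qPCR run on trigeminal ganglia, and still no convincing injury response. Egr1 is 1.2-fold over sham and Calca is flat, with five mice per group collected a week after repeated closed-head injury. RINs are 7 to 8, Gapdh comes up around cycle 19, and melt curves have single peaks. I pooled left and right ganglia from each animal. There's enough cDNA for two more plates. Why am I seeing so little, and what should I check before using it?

My best bet is that the signal is small in whole ganglia, or that the impacts did little to engage the trigeminal system. Egr1 is an immediate early gene, but it can still be raised a week after repeated impacts, so timing alone may not explain this. Calca is already abundant, and a change in the few neurons supplying the dura and forehead gets diluted by the rest. CGRP release can also rise without more mRNA. Your RINs and melt curves argue against degradation or nonspecific products, and pooling sides matters little unless the impact was lateral.

Before using any cDNA, plot each animal's delta Ct and calculate the confidence interval. With five per group and a standard deviation of 0.5 cycles, you can only reliably detect about a twofold change. Check that technical replicates agree within about 0.3 cycles and that Gapdh doesn't shift with injury. If the runs agree animal by animal, a third repeat won't help. Also check whether these mice were hypersensitive at collection or had delayed righting, because the injury may have been too mild or already resolved.

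Even if righting was delayed, ink the tip to check where it lands. With CHIMERA, hits over bregma can raise ganglion Egr1 and cause facial allodynia, while hits about 5 mm forward may do neither, despite similar righting delays. Whether this holds for other devices is uncertain.

I'd spend one plate on Atf3 for neuronal injury, Gfap for satellite glial activation, and Aif1 or Cd68 for macrophages, with Hprt and Ppia as additional references. Ten samples in duplicate fit four genes plus controls on a 96-well plate, so on that format choose Atf3, Gfap, Cd68 and Hprt. Validate new primers on spare cDNA first, aiming for 90 to 110% efficiency, and include a positive control such as nerve-injured ganglion if you can borrow one. Save the second plate to confirm any hit against both additional references.

If those are flat too, stop and plan a new cohort. If your hits were landing forward, compare that site with bregma at day seven before raising the energy. Otherwise, change the sampling. Collect at about one to two hours for Egr1 and one to three days for Atf3 and Calca, with eight to ten mice per group and time-matched shams. Fix a few ganglia for ATF3 and CGRP staining or RNAscope in the ophthalmic region, which can reveal a responding subset that bulk qPCR averages away.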